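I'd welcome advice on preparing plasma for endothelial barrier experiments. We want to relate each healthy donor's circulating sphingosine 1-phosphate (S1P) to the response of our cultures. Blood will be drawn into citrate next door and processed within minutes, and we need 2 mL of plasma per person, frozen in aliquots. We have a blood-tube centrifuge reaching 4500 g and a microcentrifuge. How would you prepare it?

Most people would worry first about S1P accumulating while blood waits, but processing within minutes takes care of that.

Your open choice is how hard to drive the separation, and the top setting will be tempting. Processes often peak well below their maximum drive, because competing effects grow too. When motor proteins push actin filaments around a surface, moderate numbers organise into rings, while heavier loading gives fewer, probably because crowding favours straight streams.

For you, too little spinning leaves platelets full of S1P, while too much possibly presses it out of red cells. Either way, you would credit the donor's circulation with S1P contributed by the preparation.

In citrate plasma, 300 g for 15 minutes leaves a large excess, and 2000 g or more for 20 minutes can produce a small one. Choose one setting within 1000–2000 g for 10 minutes, say 1500 g, and use it for everyone. Count residual platelets, since removal differs between labs for unknown reasons. If many remain, give the separated plasma 15,000 g for 10 minutes before freezing, when there are no red cells left to compress. Not every lab sees the rise, so compare moderate and long, hard spins on a few split donations, expecting the moderate one to read lower only where counts show that the platelets are gone.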